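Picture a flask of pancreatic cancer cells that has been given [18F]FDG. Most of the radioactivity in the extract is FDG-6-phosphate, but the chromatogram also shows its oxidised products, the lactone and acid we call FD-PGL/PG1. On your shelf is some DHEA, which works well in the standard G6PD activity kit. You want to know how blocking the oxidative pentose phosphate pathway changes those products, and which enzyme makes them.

Before you predict a fall, ask what substrate is in that kit. It is glucose-6-phosphate, and inhibition measured with it does not tell you even which way FDG metabolism will move. DHEA can double or triple uptake and enlarge the oxidised fraction, and the more specific G6PDi-1 can act similarly. The drug's effect may depend on the substrate, or the cells may supply more precursor or clear the product more slowly.

So begin by giving lysates each substrate separately, glucose-6-phosphate and FDG-6-phosphate, with and without inhibitor. Use 30 mM substrate and 0.6 mM NADP+, and watch NADPH appear at 340 nm. A flat baseline with the analogue does not exclude G6PD in living cells.

Then treat cultures with two unrelated inhibitors, either an hour ahead of the tracer or along with it. Label for an hour in physiological glucose, one gram per litre.

Now comes the step that identifies the enzyme. Knock down G6PD in one culture and H6PD in another, and label when immunoblots of both show depletion, usually around 72 hours. Provisionally, expect most of the product to disappear without G6PD and little to change without H6PD. Notice that both drugs can contradict this result.

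Extract every culture in cold methanol and buffered saline, three to one. Separate by strong anion-exchange radio-HPLC with a phosphate gradient, matching peaks to standards made enzymatically. Count lactone and acid together, because one hydrolyses into the other. Keep peaks at least five times background, divide each by their total, and multiply by uptake per cell for amounts.

Finally, look at FDG-1-phosphate. If it climbs too, suspect a wider metabolic shift. More oxidised tracer proves neither failed inhibition nor faster native glucose flux.

This picture comes from limited cell culture work, and laboratories have not all seen the same thing. Establish the direction for your own drug and cells.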